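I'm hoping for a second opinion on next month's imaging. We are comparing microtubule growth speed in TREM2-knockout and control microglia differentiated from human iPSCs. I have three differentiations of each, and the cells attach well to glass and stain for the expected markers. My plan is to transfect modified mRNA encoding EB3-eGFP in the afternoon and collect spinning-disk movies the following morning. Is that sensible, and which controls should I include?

Your mRNA plan is a sound choice. I would suggest something else for serum-grown shake-off microglia from mouse pups, whose resistance to AAV is easily overestimated. In those, a single-stranded CBh vector in off-the-shelf AAV-DJ, at an MOI of 5 × 10^4, yields modest, even, trackable expression by day two with no detectable inflammatory marker induction. Not every lab finds this, so test it first if you ever use those cells.

Yours are human, and that result gives no grounds for changing course.

First, try three mRNA amounts on both genotypes, and pick the lowest that gives distinct comets without coating whole microtubules. Use purified, nucleoside-modified RNA to limit innate sensing. Next, compare untreated, reagent-only and transfected wells for survival, IL1B and an interferon-responsive gene such as IFIT1. Then film both genotypes at the same interval after transfection, selecting cells of similar brightness, since excess EB3 can alter growth. Finally, compare speeds using each differentiation as a replicate.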